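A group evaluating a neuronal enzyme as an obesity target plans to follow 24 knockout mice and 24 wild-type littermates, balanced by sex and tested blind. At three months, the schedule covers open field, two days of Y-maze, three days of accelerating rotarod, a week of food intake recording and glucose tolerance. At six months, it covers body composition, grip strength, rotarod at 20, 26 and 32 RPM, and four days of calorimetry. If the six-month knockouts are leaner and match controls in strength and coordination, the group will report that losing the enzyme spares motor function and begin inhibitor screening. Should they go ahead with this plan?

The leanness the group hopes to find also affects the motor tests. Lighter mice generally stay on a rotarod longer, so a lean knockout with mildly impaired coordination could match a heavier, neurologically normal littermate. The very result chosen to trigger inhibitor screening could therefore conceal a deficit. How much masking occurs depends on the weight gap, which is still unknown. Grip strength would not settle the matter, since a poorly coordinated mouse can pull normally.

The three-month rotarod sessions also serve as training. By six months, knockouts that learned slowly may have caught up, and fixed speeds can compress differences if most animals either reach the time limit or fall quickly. Which measurement, then, would distinguish a healthy six-month-old mouse from an impaired but practised one? None on this schedule would do so reliably. The early learning curves describe younger animals on a different protocol, so they could look normal even if a deficit is present later. Nor can the gap be trusted to remove the training, because motor skills often persist. The group needs a challenge at six months for which the mice have not rehearsed.

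It should keep the schedule and add an unfamiliar, demanding task, such as crossing a narrow beam, in the same week as the fixed speeds. Counting foot slips should also reduce the advantage of being light, and both tests should be analysed with weight and sex as covariates. If the knockouts tie on the rod but slip more on the beam, practice may have concealed a motor liability, although that would not prove it. The claim of spared function, and the move to screening, should require normal performance on both.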